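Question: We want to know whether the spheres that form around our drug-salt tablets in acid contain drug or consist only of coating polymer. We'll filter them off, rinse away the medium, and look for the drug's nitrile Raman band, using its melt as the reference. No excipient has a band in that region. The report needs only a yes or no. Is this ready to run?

Best answer: People will worry about signal from dissolved drug, but your rinse removes that. Matching one band to a melt also invites a subtler error, since different things at one position get read as the expected one. On tubulin blots, a neighbouring protein recognised by the same antibody can be counted as tubulin. Similarly, an unreferenced polymorph can share a melt's band and be declared amorphous.

That does harm only when the things confused imply different answers. Your spheres may well crystallize, but crystalline and amorphous drug both mean yes, and nothing else in the tablet supplies that band. Run it as written, and report whether drug is present.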